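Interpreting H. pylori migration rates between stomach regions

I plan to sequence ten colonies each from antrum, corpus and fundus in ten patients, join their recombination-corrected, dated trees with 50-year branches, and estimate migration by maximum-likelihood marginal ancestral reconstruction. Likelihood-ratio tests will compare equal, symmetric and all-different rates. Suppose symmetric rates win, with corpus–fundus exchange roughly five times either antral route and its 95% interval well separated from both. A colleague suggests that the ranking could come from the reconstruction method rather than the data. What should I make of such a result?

Migration rates are fitted to the tip locations and branch lengths by summing over all possible ancestral locations. Marginal reconstruction then uses those rates to label the nodes, so that step does not generate the ranking. Could the model itself favour one route? It treats the three regions interchangeably, you sample them equally, and equal rates were free to win. The long joining branches carry little information about routes and favour no particular pair.

I would therefore take a fivefold difference with well-separated intervals as a feature of the data. In these patients, H. pylori moves between corpus and fundus much more readily than between either and the antrum, with no detectable directional preference. That fits their shared acid-secreting mucosa.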